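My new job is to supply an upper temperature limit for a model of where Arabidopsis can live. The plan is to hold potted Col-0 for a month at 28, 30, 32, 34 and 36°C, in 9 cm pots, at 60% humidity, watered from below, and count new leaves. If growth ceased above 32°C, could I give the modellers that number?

This series looks as though it varies one thing, but each step up also makes the air thirstier. When two stresses rise together, the point of failure can't be assigned to either. My hottest plants would face a vapor pressure deficit of 2.4 kPa, and would probably lose water faster than their roots could replace it, however full the trays. I could hand over a limit perhaps 4°C too low.

All I could conclude is that growth stops there at 60% humidity. Given 80% or more, Arabidopsis grows vegetatively for about a month at 36°C. The threshold comes from a single laboratory, so I'll pilot it, then run the treatments above 32°C at no less than 80%, verified beside the rosettes, with similar deficits in the cooler ones. The modellers will get a limit labelled as vegetative, with its humidity attached.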